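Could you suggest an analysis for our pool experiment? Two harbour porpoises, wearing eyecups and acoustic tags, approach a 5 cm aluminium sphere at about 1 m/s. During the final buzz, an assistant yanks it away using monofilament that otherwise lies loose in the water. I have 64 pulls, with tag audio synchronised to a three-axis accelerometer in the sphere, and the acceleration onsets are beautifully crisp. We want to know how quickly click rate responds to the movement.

Start your clock from the echoes on the tag. Those crisp onsets mark the monofilament tightening and the sphere swivelling until its tie point faces the assistant. Neither does much to the echo. Acceleration can begin about 100 ms before range reverses, enough to roughly double your latency. Integrating it won't reliably help, because tilt mixes gravity into the signal.

1. Make an echogram of each pull. Bandpass the audio at 100–250 kHz, take the Hilbert envelope, and cut a segment after every click. Draw each in decibels as a column at its click time, one inter-click interval (ICI) wide, using range = sound speed × echo delay / 2.

2. Keep pulls where the sphere outruns the porpoise and leaves a sharp V. Drop gradual or hidden turns, and ask for brisk pulls in future sessions.

3. Mark the apex, where range stops falling and starts rising. This is time zero. Picking by hand can be good to about 10 ms, and being one buzz click off hardly matters.

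4. Get pull strength from the accelerometer. Remove gravity and calculate the root mean square over the 500 ms after the first transient. Harder pulls tend to bring large responses sooner, so present your result as describing fast escapes.

5. In 50 ms bins from −500 to +500 ms, calculate the proportion of ICI changes that are positive. For chance levels, make 1,000 random trial pairings, applying one trial's delay from buzz start to apex to the other's buzz. Latency is the first bin after zero that exceeds chance.

6. Measure your own onset-to-apex lead rather than assuming 100 ms. That the porpoises miss the early motion is only an inference, so confirm that echo strength and slope hold nearly steady during it.

The apex comes when the sphere matches the porpoise's speed, so it can understate latency. If your retained turns are somewhat rounded, or responses appear at or before zero, also report latency from the first slope change.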